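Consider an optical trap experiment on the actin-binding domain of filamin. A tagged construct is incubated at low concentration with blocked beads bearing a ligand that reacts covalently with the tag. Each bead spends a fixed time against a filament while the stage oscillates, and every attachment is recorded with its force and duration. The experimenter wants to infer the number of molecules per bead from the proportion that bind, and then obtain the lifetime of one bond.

Count only beads that bind under load at least twice, and test that cutoff on ligand-free beads treated identically with the full construct. The rule follows from the two ways protein can reach a bead.

A covalently anchored molecule survives each release. If it binds randomly at rate k for time T, it gives zero or one event with probability exp(−kT)(1 + kT). Choosing kT = 6 puts this below 2%.

An adsorbed molecule probably leaves with the first pull, so its count stops at one however long you wait. Its rupture rate is the sum of bond and anchor failure rates, which shortens its lifetime. Protein-free beads contain neither population and cannot distinguish them.

A second event therefore separates the two. Support for this picture is qualitative, so confirm that ligand-free beads almost never reach two, and tighten washing or the cutoff if they do.

With R repeaters and S one-time binders among N beads, use f = R/N and report S separately. Using (R + S)/N would inflate the occupancy λ = −ln(1 − f). Dilute to f near 0.1, and take lifetimes from repeaters that always release in one step.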